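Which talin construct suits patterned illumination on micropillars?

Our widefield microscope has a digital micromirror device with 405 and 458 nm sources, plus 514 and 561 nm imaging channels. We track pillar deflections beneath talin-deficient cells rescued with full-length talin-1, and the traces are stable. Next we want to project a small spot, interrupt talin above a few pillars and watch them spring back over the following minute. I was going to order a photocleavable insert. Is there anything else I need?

Best answer: Order an AsLOV2-Zdk2 split instead. Pulling on PhoCl or PhoCl2c does not ensure prompt separation. In talin, even around 1,000 mW/cm² of violet light may give you little beyond retraction from light damage, which could pass for release on pillars. The noncovalent pair opens at roughly one three-hundredth of that intensity.

1. Check the load. The fraction of dark bonds surviving for time t is exp(−t/lifetime), with lifetimes of about 170 seconds at 11 pN and 75 seconds at 16 pN. Roughly 70% therefore survive a minute at 11 pN. Sustained loads near 20 pN per molecule may be too much.

2. Divide talin-1 after residue 447. Fuse mCherry and then AsLOV2 after the head, and put Zdk2 and then YPet ahead of the rod.

3. Use AsLOV2 V416L. This choice matters greatly, because the halves reconnect between flashes and V416L slows that about threefold. Wild type disrupts only some cells, and I427T reconnects too quickly to be useful.

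4. Express the chains in your null line, together and singly. Only the combination should restore spreading and traction in darkness.

5. Record with your 514 and 561 nm channels. Avoid any pillar label needing 488 nm excitation, which activates the switch.

6. Project repeated 458 nm pulses, beginning near 3 mW/cm² at the sample. The confocal starting point of four scan iterations has no direct micromirror equivalent, so calibrate pulse length yourself. If relaxation is weak, shorten the gaps.

7. Project the same pattern onto a light-insensitive version combining C450A, L514K, G528A, L531E and N538E. Stay below exposures that affect its pillars.

8. Verify separation by following both colors and comparing cell area with baseline. YPet should travel inward while mCherry remains, and adhesions outside the spot should persist.

Experience is limited to two proteins in cultured cells, so pilot this on your pillars first.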